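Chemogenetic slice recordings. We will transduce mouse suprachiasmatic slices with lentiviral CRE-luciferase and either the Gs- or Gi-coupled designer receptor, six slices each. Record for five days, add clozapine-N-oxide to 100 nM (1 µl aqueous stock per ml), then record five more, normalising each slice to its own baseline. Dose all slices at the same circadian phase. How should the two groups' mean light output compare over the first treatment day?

CRE-luciferase reports CREB-driven transcription, which follows cAMP. Gs stimulates adenylyl cyclase and Gi inhibits it, so light output should shift in opposite directions within hours. Could receptor expression or the solvent move the signal instead? Any steady effect of expression is already in each slice's five-day baseline, and the addition is only 0.1% water, given to both groups at the same phase. Neither would produce a divergence that begins at dosing. Over the first treatment day, the Gs slices should therefore average above their baseline and the Gi slices below theirs, leaving normalised output clearly higher in the Gs group.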